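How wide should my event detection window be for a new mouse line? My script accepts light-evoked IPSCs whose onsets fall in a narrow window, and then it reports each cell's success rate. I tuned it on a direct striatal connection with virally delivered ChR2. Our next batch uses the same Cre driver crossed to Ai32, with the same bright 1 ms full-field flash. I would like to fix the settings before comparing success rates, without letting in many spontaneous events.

Move the window later and keep its width. Reporter expression can delay onset, so the old window may miss real responses. Widening it substantially would admit spontaneous events for little gain, because a repeatable delay adds no trial-to-trial scatter. With your bright flash, expect jitter to stay about as low as before. Measure single-sweep onsets in a few Ai32 cells without the window, then shift it by the difference between the groups' mean latencies. Evidence for unchanged jitter is limited, so check those cells' standard deviations and confirm that their onsets fit.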